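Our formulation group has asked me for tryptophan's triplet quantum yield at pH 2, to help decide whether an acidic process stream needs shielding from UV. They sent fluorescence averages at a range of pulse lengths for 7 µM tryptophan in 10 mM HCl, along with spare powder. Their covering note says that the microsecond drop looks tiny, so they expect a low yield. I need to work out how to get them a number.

First I must remeasure in 40 mM HEPES, titrated to pH 2 with HCl. In acid alone, tryptophan gains brightness over about 0.5–10 µs, probably through light-driven deprotonation, and that gain conceals the loss to the triplet. Their tiny drop could thus produce a falsely reassuring yield. HEPES evidently restores the protonation balance quickly, even well outside its normal range.

I will test this at top irradiance by stepping from 0 to 40 mM and seeing whether the curve settles into a fixed shape. After that, I want several irradiances at 1% duty cycle, one deoxygenated sample, and a shared fit covering triplet, radical and slower dark state.

Multiplying the triplet's amplitude by its relaxation rate gives me its build-up rate b. Below saturation, the yield is b divided by the excitation rate. It also equals the intersystem crossing rate times the fluorescence lifetime, so any conversion between them needs the lifetime at pH 2.

I should warn the group that 100 ns pulses miss a protonated triplet of around 26 ns, so my yield covers only the microsecond species.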